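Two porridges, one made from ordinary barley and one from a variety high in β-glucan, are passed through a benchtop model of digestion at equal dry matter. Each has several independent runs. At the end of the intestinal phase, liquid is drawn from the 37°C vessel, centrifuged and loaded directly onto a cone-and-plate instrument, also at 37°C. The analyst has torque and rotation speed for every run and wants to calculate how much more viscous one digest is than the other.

The calculation follows from the path between vessel and reading.

Dissolved β-glucan chains make a liquid resist flow. Centrifugation removes particles and leaves those chains in the supernatant. The reading therefore represents the vessel's liquid phase, provided that the polymer stays dissolved on the way.

That condition can fail when digests are frozen and thawed, apparently because the chains aggregate. Such material needs paired measurements, unheated and after 80°C for 10 minutes, including for the reference. Here the liquid travels directly from vessel to centrifuge to instrument. There is no freezing loss to reverse, and the ordinary calculation holds.

1. A cone with a small angle θ, in radians, turning at angular speed ω moves at ωr at radius r, across a gap of about rθ. Dividing speed by gap gives a uniform shear rate of ω/θ.
2. A uniform stress τ acting over a cone of radius R produces torque M = 2πR³τ/3. Rearranging gives τ = 3M/(2πR³).
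3. Apparent viscosity is stress divided by shear rate, so η = 3Mθ/(2πR³ω). SI inputs give Pa·s, and multiplying by 1,000 gives mPa·s.
4. Polymer solutions often thin as shear increases, so the porridges must be compared at the same ω/θ. Their temperatures already match.
5. Repeated readings from one vessel share a digestion, so they are averaged into one value per run.
6. Changes in polymer concentration tend to multiply viscosity, which suggests taking ln η. Let d be the mean for the high β-glucan variety minus the mean for ordinary barley. The viscosity ratio is then exp(d), and exponentiating the confidence limits of d gives its interval.

The analyst can report this ratio from the existing data. It applies to the liquid phase of the simulated digest and excludes any thickening from suspended solids.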